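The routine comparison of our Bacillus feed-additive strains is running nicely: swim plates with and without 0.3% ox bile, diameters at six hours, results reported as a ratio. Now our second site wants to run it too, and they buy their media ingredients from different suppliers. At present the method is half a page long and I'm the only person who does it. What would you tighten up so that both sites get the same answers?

Tighten the bile and agar first. Ox bile varies between products and lots, and your ratio won't cancel that, so split one lot between sites. Share the agar too, or have them adjust its concentration to match your control diameters.

Your bile may also soften the agar, inflating the ratio without any change in motility. At both sites, compare how far identical beads sink in plates with and without bile, and raise the agar in softer bile plates to match.

Then specify the medium recipe and pH, how bile is added, plate volume (say 25 ml), drying time, culture density, inoculation method, temperature and what counts as the halo edge, with a photograph. Include a reference strain with an acceptable range in every run, and report raw diameters alongside ratios.

Finally, have both sites test the same three or four coded strains in triplicate on three days, agreeing beforehand how close is close enough. If results differ, swap ingredients. Watching a colleague follow your draft unaided will reveal what you've left out.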